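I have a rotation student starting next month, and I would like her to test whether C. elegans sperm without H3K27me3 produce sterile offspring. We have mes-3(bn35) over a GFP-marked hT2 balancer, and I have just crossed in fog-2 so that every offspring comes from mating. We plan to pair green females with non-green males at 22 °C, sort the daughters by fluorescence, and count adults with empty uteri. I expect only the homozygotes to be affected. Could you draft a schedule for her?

Sterile adults in this assay arise when unmarked paternal chromosomes enter the egg of a sensitized mother. She reportedly must be both heterozygous for mes-3 and homozygous for temperature-sensitive fem-2. Your strain meets only the first condition, so it could yield fertile daughters and hide the effect. I would schedule the work in this order.

1. Construct mes-3(bn35)/hT2-GFP; fem-2(b245ts) now. Keep it at 15 °C and draw both parents from it.
2. A generation before mating, move L4 hermaphrodites to 24 °C. Their green, feminized daughters will be the mothers. Hold them without males to verify that they make no self-progeny.
3. Grow the fathers at 15 °C. Non-green sons of heterozygous mothers already make unmarked sperm, so no second homozygous generation is needed. Their green brothers provide marked sperm.
4. Set up both matings at 15 °C and leave the offspring there until adulthood. Warmer plates will not necessarily strengthen the phenotype.
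5. Score adult hermaphrodites in three or more independent experiments. Compare the two kinds of sperm among non-green offspring and, separately, among green offspring.

With unmarked sperm, expect roughly nine in ten homozygotes and seven in ten heterozygotes to be sterile, while few controls should be. The green daughters are therefore not an unaffected group, because a zygotic copy protects only modestly.

Establish that pattern before trying your fog-2 strain, and then run the two side by side. Change the feminizing mutation in one experiment and the rearing temperature in another, always giving the mothers the same temperature history. The background requirement has no known mechanism and was reported without comparative data, and 15 °C is simply the condition known to work.

Have her attach the maternal genotype and temperatures to each conclusion. A positive result will apply to this sensitized background and will not establish that wild-type worms need the mark.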